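Dear colleague,

Does a treatment keep the strength it starts with? In the marine microbe Schizochytrium, a hairpin RNA silences its target gene well in young cultures and less well in old ones, even with a promoter chosen for steadiness. Possibly this is because the host lacks an enzyme that amplifies silencing.

Fruit flies offer another case. When electrical pulses are stepped up to find a seizure threshold, the first weak ones can apparently suppress later seizures, so susceptible flies look resistant. The mechanisms may be unrelated, but both subjects respond less once they have a history of exposure.

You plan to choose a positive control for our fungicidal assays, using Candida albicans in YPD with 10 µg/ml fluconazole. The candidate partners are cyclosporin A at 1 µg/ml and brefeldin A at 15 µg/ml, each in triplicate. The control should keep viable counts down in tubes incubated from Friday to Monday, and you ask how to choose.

Your cells will have such a history by Monday. The drugs stay with them as the hairpin does, and a Saturday count, like a young culture or an unstimulated fly, may show a response that later weakens. You could adopt a control that ends up growing. The analogy cannot say which, but it is known that these partners look alike at 24 h, and that by 72 h cyclosporin cultures regrow while brefeldin cultures stay at the detection limit. The reason is unknown.

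So choose by viable counts at 72 h, whatever the early kill rate. Start near 10⁵ CFU/ml and plate washed cells on drug-free agar at 0, 24, 48 and 72 h, including 100 µl undiluted. Keep sampling tubes that look cleared, and take the partner with the greatest log reduction at the end.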